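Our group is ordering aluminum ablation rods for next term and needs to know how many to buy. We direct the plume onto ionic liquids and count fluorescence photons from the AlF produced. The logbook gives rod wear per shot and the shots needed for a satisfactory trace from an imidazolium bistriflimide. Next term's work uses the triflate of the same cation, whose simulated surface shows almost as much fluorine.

Budget from triflate's measured signal relative to bistriflimide, starting with r = 0.07–0.10. Photon counts reflect both reaching fluorine and forming AlF that survives. Exposure simulations omit that chemistry, which can differ over tenfold between anions.

With S reference photons and B background photons per shot, N shots give a signal-to-noise ratio of NrS/√[N(rS + B)]. Holding this constant multiplies N by 1/r when signal dominates, or 1/r² when background dominates. At r = 0.07 and unchanged fluence, rod consumption therefore rises about 14-fold or 200-fold.

The starting range comes from one apparatus, so alternate both liquids at identical high fluence before ordering.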